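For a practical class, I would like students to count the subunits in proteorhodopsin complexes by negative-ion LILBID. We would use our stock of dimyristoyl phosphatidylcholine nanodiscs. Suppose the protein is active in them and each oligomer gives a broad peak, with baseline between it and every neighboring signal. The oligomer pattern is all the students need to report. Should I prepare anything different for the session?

Your stock will do. Attached lipids cause trouble when they widen peaks enough to merge species you need to distinguish. Dimyristoyl phosphatidylglycerol helps then, as it narrows proteorhodopsin peaks in negative-ion mode. Your peaks already have baseline between them, so extra sharpness would add nothing to a subunit count. Have the students hold the laser energy constant and match each peak to a multiple of the subunit mass, allowing for bound lipid and scaffold. Run the class with the phosphatidylcholine discs.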